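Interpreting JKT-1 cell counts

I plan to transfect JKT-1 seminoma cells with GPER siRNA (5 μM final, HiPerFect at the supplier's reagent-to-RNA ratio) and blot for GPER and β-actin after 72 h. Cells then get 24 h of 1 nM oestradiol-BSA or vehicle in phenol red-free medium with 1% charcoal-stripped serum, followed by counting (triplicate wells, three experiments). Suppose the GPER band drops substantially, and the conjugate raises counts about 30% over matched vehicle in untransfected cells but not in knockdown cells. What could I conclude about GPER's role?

Your comparison depends on what goes into the transfected wells, so I would start there. HiPerFect is normally used with around 5 to 50 nM siRNA, making 5 μM a hundred to a thousand times higher. Holding the reagent-to-RNA ratio scales the lipid up too, from roughly ten microlitres per six-well culture to millilitres. Check whether 5 μM is really your stock concentration or a slip for 5 nM.

If anything near that dose goes in, only a small fraction is needed to silence GPER. Excess siRNA can repress partly matched transcripts and compete with the cells' microRNAs for Argonaute, while the cationic lipid enters the very membranes where you are testing signalling. At ordinary doses such effects are often modest, but here I would expect substantial toxicity. They need only erase a 30% gain, and your untransfected cells experience none of them.

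Next, dead and detached cells are lost before lysis, so the blot samples survivors. A weaker GPER band relative to actin shows that those cells have less GPER, but says nothing about their ability to divide. The final count then reflects division minus death and detachment. Matched vehicle corrects for having fewer starting cells, but arrested or damaged cells would give a conjugate-to-vehicle ratio near one whichever receptor carries the signal.

You could therefore conclude that the conjugate raises counts in untransfected cells and that this transfection abolishes the response, but not that GPER is required. GPER may well be involved, yet you would probably see this result either way. Titrate the siRNA at about 5 to 25 nM with a normal reagent volume, and compare two independent GPER sequences with dose-matched non-targeting siRNA and reagent alone. If the controls keep the 30% rise, while knockdown cells lose it but remain viable and responsive to serum, you can reasonably attribute it to GPER.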